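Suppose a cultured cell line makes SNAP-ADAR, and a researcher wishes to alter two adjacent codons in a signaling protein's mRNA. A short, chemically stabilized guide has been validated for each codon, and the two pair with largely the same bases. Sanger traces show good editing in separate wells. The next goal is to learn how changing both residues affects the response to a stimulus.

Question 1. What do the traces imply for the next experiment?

Answer 1. An editing peak records a lasting change to the RNA, which remains whether or not the guide is still there. High editing therefore does not mean high occupancy. Short SNAP-ADAR guides apparently visit their target briefly, even when their chemistry lets them survive for days, so two can use the same bases in turn. The researcher should begin by co-transfecting the guides already in hand. Spacing them out or building a two-site guide spends time on competition that may never occur.

Question 2. What should happen at the bench?

Answer 2. Switch on an inducible editor a day early and leave it on. Prepare one mix containing the validated amount of each guide. About 13 nM each, or 2 pmol each in 150 µL, is a sensible start for reverse transfection of 50,000 cells in 96-well format. Repeat with both guides at 48 hours and stimulate near 72 hours, since old protein must turn over while editing fades after roughly three days in fast-dividing cells. This timing comes from single-guide use and may need adjusting.

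Question 3. How is success judged?

Answer 3. Set the mixture against single-guide wells topped up to an equal dose with an enzyme-recruiting guide that binds elsewhere. That filler makes the same demand on the editor pool. Capture remaining guides with complementary DNA before making cDNA, and divide each site's G peak height by the sum of its A and G heights.

Lower editing regardless of partner calls for dose titration, as enzyme or delivery may be limiting. Lower editing only beside the overlapping partner indicates interference and makes staggering or redesign worthwhile. If both edits must lie on one molecule, sequence individual amplicons, because bulk traces do not show linkage.

This check matters because the approach has little direct testing and is not a proven optimum. It may not transfer to endogenous ADAR, long encoded guides or much tighter binders.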